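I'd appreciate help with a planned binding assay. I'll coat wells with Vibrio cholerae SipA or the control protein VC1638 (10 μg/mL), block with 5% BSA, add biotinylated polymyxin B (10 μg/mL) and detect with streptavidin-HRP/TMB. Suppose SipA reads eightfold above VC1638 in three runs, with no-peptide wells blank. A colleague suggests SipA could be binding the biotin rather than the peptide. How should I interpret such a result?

Your colleague is right that VC1638 cannot cancel binding to the label, since a biotin site on SipA would give signal only in SipA wells. To explain your result, though, that site would have to hold biotin through repeated washes while leaving it available to streptavidin. Tight biotin binding is rare, and streptavidin buries the biotin it binds, so a singly labelled peptide held by its biotin would be poorly detected. Multiple labels could allow bridging, but would still require that improbable site. Your blank no-peptide wells also exclude SipA capturing streptavidin-HRP directly.

The two proteins may coat the plastic unequally, and equal masses need not mean equal molar amounts. But explaining the result this way requires roughly eight times more accessible SipA, which is unlikely for two soluble proteins at a coating concentration that usually approaches saturation.

The preparations could also differ in co-purified lipopolysaccharide, which binds polymyxin B. Shared contamination would raise both signals, so SipA would need to retain substantially more through purification, coating and washing. Nothing described suggests that if both were purified alike, although an endotoxin measurement would be worthwhile if they were not.

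I would read the result as good evidence that SipA binds polymyxin B under these conditions, with biotin recognition an unlikely explanation. The eightfold difference does not give an affinity or establish selectivity over other cationic peptides. To answer your colleague directly, excess unlabelled polymyxin B should reduce the signal, whereas free biotin, washed out before adding streptavidin, should not.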